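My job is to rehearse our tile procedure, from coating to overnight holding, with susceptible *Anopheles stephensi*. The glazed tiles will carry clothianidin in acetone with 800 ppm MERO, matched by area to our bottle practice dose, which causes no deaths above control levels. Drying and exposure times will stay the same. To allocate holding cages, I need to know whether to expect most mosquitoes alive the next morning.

I'm predicting across a change of surface, and the same deposit can have a different strength on a different material. This is just the sort of mixture affected: insecticides needing MERO can be 10–200 times weaker on tiles than in bottles, for reasons unknown. In a resistance test, that produces survivors who should have died.

But would any of mine have died? The practice dose is already nonlethal in bottles, and weakening it leaves it nonlethal. The loss of potency may well occur without changing my count, and I'm drawing no conclusion about susceptibility.

I'll expect survival like that of the controls, coat the tiles by area as planned, and set out cages and sugar for the whole batch.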